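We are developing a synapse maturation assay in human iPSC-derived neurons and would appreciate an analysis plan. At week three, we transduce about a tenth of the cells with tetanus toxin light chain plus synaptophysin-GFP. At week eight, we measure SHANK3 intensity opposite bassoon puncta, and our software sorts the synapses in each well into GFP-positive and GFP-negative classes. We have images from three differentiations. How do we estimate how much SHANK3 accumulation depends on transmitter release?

The most important addition is a set of wells receiving synaptophysin-GFP without toxin. Your software sorts by fluorescence, but the toxin works catalytically, and a neuron can lose its VAMP2 while making too little GFP to detect. Your negative class may contain many silenced synapses, and stricter gating will not find them.

1. **Set up matched wells.** Transduce sister wells from each differentiation on the same day with either the toxin or reporter-only virus, aiming for equally sparse labeling.

2. **Score green against green.** In both arms, measure SHANK3 only at unambiguous contacts with GFP-positive terminals. Controls are then toxin-free, and any viral preference for a cell type applies to both arms.

3. **Exclude green recipient cells.** Somatic or dendritic GFP raises the risk of postsynaptic toxin expression.

4. **Verify the block.** Test depolarization-evoked FM dye loading. Since your question is developmental, include a time before synapses form, transducing earlier if necessary.

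5. **Audit your current controls.** Stain parallel wells for bassoon and uncleaved VAMP2, and choose terminals with the VAMP2 channel hidden. Find the VAMP2-negative fraction among nongreen terminals in toxin wells (q), green terminals in toxin wells (s), and terminals in toxin-free wells (b). The silenced share of your controls is f ≈ (q − b)/(s − b). Evidence for this problem is qualitative and comes from one culture system, so you need your own value for human neurons.

6. **Analyze by well.** Include differentiation as a block.

7. **Compare overall activity.** Separate wells may fire differently, so this design alone cannot establish a synapse-specific effect.

Your existing images will give roughly (1 − f) times the true difference. They remain useful if f proves small, and contamination alone would not explain away a difference you find. Treat a null as inconclusive until you have f or the new comparison.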